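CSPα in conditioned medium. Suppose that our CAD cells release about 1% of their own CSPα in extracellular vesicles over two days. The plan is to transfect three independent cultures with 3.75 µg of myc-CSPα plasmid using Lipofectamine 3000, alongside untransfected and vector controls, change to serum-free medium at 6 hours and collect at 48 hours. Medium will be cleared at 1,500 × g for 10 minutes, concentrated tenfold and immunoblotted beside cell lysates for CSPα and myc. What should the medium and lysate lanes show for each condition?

Blotting concentrated medium is a standard method for soluble secreted proteins, and it relies on the protein staying in the supernatant, surviving concentration and being abundant enough to detect. CSPα is palmitoylated and membrane-bound, but small vesicles remain suspended at 1,500 × g, are retained by ordinary ultrafiltration and dissolve in SDS. Serum-free medium avoids albumin overload, and CAD cells tolerate it by differentiating. The method therefore suits this material.

Overexpression could force out a protein that is normally retained, but these cells already release their own CSPα, so it would not be inventing secretion. It may increase the amount, and the untransfected and vector cultures provide the natural baseline. Transfection damage could also add fragments that survive the gentle spin. Death of around 1% of cells could rival the stated release, so this limits claims about rate or route, although it does not change which bands are expected.

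Sensitivity sets the appearance of the control lanes. As a rough estimate, loading a tenth of the concentrate represents 0.1% of the culture's CSPα, against perhaps 5 to 10% in a lysate lane. The medium band would then be about 50 to 100 times weaker, and may require a separate, longer exposure.

Untransfected and vector lysates should show similar endogenous CSPα at roughly 34 kDa, with no myc-CSPα band. Their media should show faint endogenous CSPα, possibly below detection on a short exposure, and no myc-CSPα. Lysates from all three transfected cultures should show endogenous CSPα plus a stronger, slightly larger band recognised by both antibodies, perhaps with a faster unpalmitoylated form and dimers near 70 kDa. Their media should show myc-CSPα with both antibodies, stronger than the control CSPα signal but a small fraction of the cellular total. That pattern would agree with normal export, although this blot alone would not establish that the protein is in vesicles.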